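Can something seem to disappear merely because of how it was collected?

Crabs store a molting hormone in small regions of an organ that becomes fragile around the molt. Those regions are easily lost in dissection, so the organ can appear to have released hormone that was simply never collected.

In long migration assays, some cells cross a membrane and drop off its underside. Counting only attached cells makes treatments that weaken adhesion look like inhibitors of crossing. Both procedures turn selective loss into apparent biology.

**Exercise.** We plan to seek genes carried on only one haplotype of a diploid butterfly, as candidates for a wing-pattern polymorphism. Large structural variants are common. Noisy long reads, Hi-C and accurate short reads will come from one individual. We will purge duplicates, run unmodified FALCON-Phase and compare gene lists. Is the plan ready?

**Solution.** Absence is being inferred after a selection step, so anything that fails selection will look nonexistent. Unaligned haplotig ends are our torn tissue or fallen cells. A gene found only there would be missed, while one with a counterpart on the primary could falsely seem confined to one haplotype.

The plan needs revising, because FALCON-Phase shortens haplotigs to their aligned spans, at a possible cost of tens of megabases. Change placement so that each placed haplotig runs from zero to its entire length. Test retention with Merqury before and after, taking both phases together; the missing heterozygous k-mer peak should hardly change. Compare unzip-style haplotigs with the phased primary assembly, and require read depth and breakpoint-spanning reads to support each absence.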